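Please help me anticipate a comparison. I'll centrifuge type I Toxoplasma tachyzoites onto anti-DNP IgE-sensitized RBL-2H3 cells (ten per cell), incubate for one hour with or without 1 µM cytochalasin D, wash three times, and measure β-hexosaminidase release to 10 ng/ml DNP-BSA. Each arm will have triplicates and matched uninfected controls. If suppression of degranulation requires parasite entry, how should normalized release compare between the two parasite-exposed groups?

Let's begin with what we measure, which is granule enzyme released by all the mast cells in the well. Tachyzoites should contribute little, and lysis would show up as release without antigen. Cytochalasin D can itself enhance antigen-driven degranulation, so we divide each parasite-exposed group by its own uninfected control with the same drug treatment.

Next we ask whether the drug really separates attachment from entry. At 1 µM it strongly inhibits invasion while allowing attachment and some rhoptry discharge. To erase the contrast, parasites would have to enter nearly as many cells as they do without drug, and modest leakage won't achieve that. The block is reversible, though, so parasites remaining after the washes could enter late. Washing removes many, and degranulation starts within minutes, so prompt stimulation should preserve the difference. Keeping drug in that arm's washes and stimulation buffer, including its controls, closes this gap, and inside/outside staining can confirm it.

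If entry were unnecessary, and contact or injected proteins were sufficient, we would see similar suppression in both groups.

If entry is required, we expect higher normalized release in the cytochalasin D group, close to 100% of its matched control, while the group without drug falls clearly below its own control. Any residual invasion would make that recovery somewhat incomplete without reversing the order.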